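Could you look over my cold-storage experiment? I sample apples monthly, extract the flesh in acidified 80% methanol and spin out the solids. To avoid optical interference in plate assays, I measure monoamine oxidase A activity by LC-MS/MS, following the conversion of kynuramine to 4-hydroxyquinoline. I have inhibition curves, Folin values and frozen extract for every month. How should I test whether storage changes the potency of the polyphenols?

Separate the protein from each month's extract before comparing potencies. Apple thaumatin-like protein can survive your extraction and spin, and the protein fraction inhibits monoamine oxidase A at low micromolar levels. LC-MS/MS records that inhibition just as a plate reader would. If you simply normalise to Folin values, a change in protein during storage could look like a change in polyphenol potency.

1. Load each extract, equivalent to 20–35 mg of flesh, on a reducing 15% SDS-PAGE gel, with sample buffer as the control. Look for a Coomassie band near 33 kDa, despite the predicted mass of about 26 kDa, and identify it by mass spectrometry.

2. Add Bradford measurements to your Folin data. Compare them with band intensity, since phenolics distort the assay.

3. Inject 1 mL onto a 120 mL Superdex 75 column in 20 mM Tris-HCl, pH 7.8, with 100 mM NaCl, at 1 mL/min. Follow 280 nm and collect the protein around 0.6 column volumes.

4. Continue through the polyphenols, expected around 0.9 and 1.3 volumes. Release the remainder with 1 mL of 1 M NaOH, and neutralise it immediately to limit degradation.

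5. Verify that these pools have lost the band, then remeasure their gallic acid equivalents (GAE).

6. Run your assay on crude extract, protein and each pool, using matched buffer blanks. Express the protein's IC50 in protein units and the pools' values in GAE.

7. Compare corresponding polyphenol pools across months, and plot the protein's activity separately. Do not subtract a calculated protein contribution from the crude curves, because the effects may not add.

Support for this comes from one cultivar in vitro, and bound polyphenols might contribute to the protein fraction's effect. Your own gels and fractions will show how much it matters in stored fruit.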